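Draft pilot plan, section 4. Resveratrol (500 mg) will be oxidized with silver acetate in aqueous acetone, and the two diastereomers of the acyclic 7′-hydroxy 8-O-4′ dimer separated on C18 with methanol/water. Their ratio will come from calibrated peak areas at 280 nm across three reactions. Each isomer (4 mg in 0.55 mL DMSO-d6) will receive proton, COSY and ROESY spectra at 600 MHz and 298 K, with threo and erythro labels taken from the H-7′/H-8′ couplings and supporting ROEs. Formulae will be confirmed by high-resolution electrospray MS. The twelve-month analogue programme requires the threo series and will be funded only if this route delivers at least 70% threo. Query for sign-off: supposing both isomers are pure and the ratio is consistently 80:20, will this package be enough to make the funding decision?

The decision needs both a reliable ratio and the correct label on the major isomer, since reversed labels would turn 80% threo into 20%.

Oxidative coupling gives a quinone methide, which water traps to form the two alcohols. Competing cyclic dimers, or methyl ethers formed in the eluent, have different formulae and would be exposed by MS and NMR. Epimerization is unlikely in neutral methanol/water, and isolation of two pure isomers argues against it. Calibration covers unequal absorbance at 280 nm, and three consistent reactions establish reproducibility. The 80:20 ratio is therefore credible.

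Each isomer then enters DMSO, where its conformation matters. The usual rule, with a larger H-7′/H-8′ coupling for threo, depends on an intramolecular hydrogen bond between the hydroxyl and the ether oxygen favouring particular rotamers. DMSO competes strongly for that hydroxyl, so the couplings may converge or even change order, particularly with an aryl group on each carbon. ROEs are averaged over the same rotamers and provide no independent proof, because either diastereomer can place these protons anti or gauche. Clean, distinct spectra could thus still be labelled wrongly.

A less competitive solvent would help, but these polyphenols are unlikely to dissolve well in chloroform, and the assignment would still rest on an assumed conformation. Locking the chain as an acetonide is unavailable because there is no second aliphatic hydroxyl. Crystallography avoids the assumption, and only relative configuration is needed.

The package is therefore not sufficient for sign-off. Funding should be conditional on an X-ray structure of either isomer, or of a derivative made without disturbing its stereocentres, matched to its HPLC peak and establishing that the major product is threo. Confidence that this evidence is needed is high, although the NMR labels may prove correct.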